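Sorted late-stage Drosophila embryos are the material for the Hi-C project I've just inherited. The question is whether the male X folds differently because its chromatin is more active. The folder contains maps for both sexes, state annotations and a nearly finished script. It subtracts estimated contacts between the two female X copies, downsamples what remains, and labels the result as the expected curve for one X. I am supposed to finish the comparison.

That script assumes a chromosome keeps its shape when its partner disappears. Subtraction steepens the reference, yet simulated unpairing flattens decay, probably because the freed chain is floppier. I would be assigning that whole gap to activity. Instead I'll generate paired and unpaired polymer ensembles, changing only the tethers and whether the copies start together, and allowing both to refold. Their log-log slope difference across 50–375 kb goes beside the unsubtracted, depth-matched sex difference. One model is slim support, so I'll look for its predicted flattening in the embryos' inactive domains.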